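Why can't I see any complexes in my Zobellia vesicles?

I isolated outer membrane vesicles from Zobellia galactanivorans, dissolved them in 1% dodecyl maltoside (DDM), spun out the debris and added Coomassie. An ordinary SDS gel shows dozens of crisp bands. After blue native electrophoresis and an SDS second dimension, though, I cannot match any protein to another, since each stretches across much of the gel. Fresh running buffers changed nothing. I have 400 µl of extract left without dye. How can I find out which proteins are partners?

Accepted answer: Wash the extract on an ultrafilter before adding dye. Partners are recognised as spots on one vertical line, so streaking can conceal even plentiful complexes. The suspected culprit is membrane lipid. Once dissolved, it stays in the supernatant, and neither another spin nor a desalting column is likely to remove it.

Work cold throughout, and treat the dilution and speed as starting values.

1. Keep 100 µl untreated.
2. Mix the other 300 µl with 2.7 ml of native sample buffer containing 0.5% DDM.
3. Transfer it to a 100 kDa regenerated cellulose concentrator. The cutoff matters, because DDM micelles are around 70 kDa and accumulate over tighter membranes.
4. Spin in short bursts at about 3,000 × g, mixing gently in between, until 300 µl remains. Save the filtrate.
5. Take half through a second tenfold dilution and reconcentration, this time with 0.1% DDM. This wash is optional, but worth testing once.
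6. Assay the protein again. Immediately before loading, add G-250 to a quarter of the DDM concentration. That means 0.5 µl of 5% dye per 20 µl at 0.5% DDM, or 0.5 µl of 1% dye at 0.1%.
7. Run equal protein from all three samples, and adopt the fewest washes that give tight, aligned spots.

Check the filtrate for proteins you care about, since small ones can escape. Subcomplexes that appear only after washing suggest dissociation. Masses read from soluble markers will be rough.

If the streaks remain or your complex is scarce, separate the extract on a glycerol gradient containing detergent and run the fractions richest in your target.

Support for this wash comes from qualitative gels in one Bacteroidetes species, and lipid removal is unmeasured, so let your untreated control tell you whether it helps in Zobellia.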